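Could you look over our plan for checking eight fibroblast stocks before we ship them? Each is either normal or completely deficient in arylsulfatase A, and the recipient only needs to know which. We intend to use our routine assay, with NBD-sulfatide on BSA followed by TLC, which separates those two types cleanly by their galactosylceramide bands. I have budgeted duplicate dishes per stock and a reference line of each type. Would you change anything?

I would leave the assay alone. The carrier becomes a concern when too little label reaches the cells to answer the question, as it could if you were looking for slight residual activity. In deficient mouse astrocytoma cells, for instance, BSA supplies a third or less of the label that FuGENE HD does. But your procedure already distinguishes the only two categories you need. Extra uptake would leave every assignment the same, and a new carrier would need its own checks of product signal and toxicity.

Grow the eight stocks and both references to similar density. Label them together with one batch of BSA complex, using your customary timing and extraction. Put the references and a galactosylceramide standard on every plate, and make each call from that band, since labeled fatty acid can arise without the enzyme. Repeat any stock whose duplicates disagree, and any run whose references fail to separate.

Go ahead with BSA, and ship each stock once both dishes match the same reference.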